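Recognise things by outline alone, and you also collect strangers with that outline. Today's reading gave an example. Pollen viability software divides stained grains by total grains, but some varieties carry little stained blobs, probably expelled cytoplasm, that count as viable grains. Those varieties score reproducibly high until a minimum size excludes the blobs. So the error can belong to one genotype.

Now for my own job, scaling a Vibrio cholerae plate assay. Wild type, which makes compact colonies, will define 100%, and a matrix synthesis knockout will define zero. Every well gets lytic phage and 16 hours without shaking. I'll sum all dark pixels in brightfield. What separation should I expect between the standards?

Less than the real one, and possibly a reversal. My dark pixels are as untested as those stained particles, and the knockout is my blob-bearing variety. After phage lysis, matrix-deficient cells can form aggregates absent from wild type. My zero would sit too high, distorting the whole scale.

The pollen remedy needs inverting, because these intruders tend to be large. I'll calibrate segmentation on the knockout grown with phage, and choose a maximum area that excludes its aggregates while sparing mature wild-type colonies. That limit goes on every well. In fresh wells, the knockout should then read near zero before any scaling, with merged wild-type colonies still counted.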